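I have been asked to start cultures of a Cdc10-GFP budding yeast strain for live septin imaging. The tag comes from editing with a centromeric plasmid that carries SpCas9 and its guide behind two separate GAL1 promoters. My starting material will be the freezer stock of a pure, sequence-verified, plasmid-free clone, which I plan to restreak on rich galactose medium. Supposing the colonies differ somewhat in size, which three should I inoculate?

That vector makes me think twice about big colonies. On its selective galactose transformation plates they are rarely edited, because recombination between the GAL1 promoters deletes Cas9 while leaving the plasmid selectable. There I would pick small ones.

But I am streaking a pure clone whose tag is already confirmed and whose plasmid is gone. No editing remains to be done, and every colony inherits the same tagged gene, so the large ones carry it like the rest. I will inoculate three well-grown, well-separated colonies as usual.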